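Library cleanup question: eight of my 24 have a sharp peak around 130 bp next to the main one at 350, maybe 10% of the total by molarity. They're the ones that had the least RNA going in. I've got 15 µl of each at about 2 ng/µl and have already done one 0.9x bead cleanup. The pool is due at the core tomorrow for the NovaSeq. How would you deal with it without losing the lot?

I'd pool the eight affected libraries and do one 0.8x bead cleanup on that subpool. The 130 bp peak is almost certainly adapter dimer, which clusters preferentially on a NovaSeq, so 10% can take a much larger share of those libraries' reads. Pooling makes the recovery easier than it would be from eight tiny cleanups.

You have about 30 ng of each at roughly 9 nM, so use half and keep the rest as insurance.

- Combine about 7 µl of each, adjusting volumes to give equal molarity of the 350 bp peak, since you can't rebalance afterwards.
- Measure the volume and add 0.8x well-mixed, room-temperature beads, which is 45 µl for 56 µl. Bind for five minutes, and save the supernatant until you've checked recovery.
- Wash twice with fresh 80% ethanol, and dry only until the shine goes, as cracked beads elute poorly.
- Elute in 20 µl of 10 mM Tris. Recovering 60 to 80% would give you roughly 15 to 20 nM.
- Check it by Qubit and a high-sensitivity trace, then combine it with the other sixteen so that it supplies a third of the total moles, assuming you want equal depth.

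Aim for about 0.5% dimer or less in the final pool. The clean libraries dilute it threefold, so 1 to 1.5% in the subpool is fine. If it is still higher, combine all 24 and do another 0.8x cleanup, where the extra material makes the loss affordable. I'd avoid gel extraction at these amounts, and going below 0.7x will start costing you a lot of library.

Ask the core today for their dimer limit and minimum volume and concentration, and whether they can quantify the final pool by qPCR. If you run out of time, send the two subpools separately, as many cores will do the cleanup for you.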